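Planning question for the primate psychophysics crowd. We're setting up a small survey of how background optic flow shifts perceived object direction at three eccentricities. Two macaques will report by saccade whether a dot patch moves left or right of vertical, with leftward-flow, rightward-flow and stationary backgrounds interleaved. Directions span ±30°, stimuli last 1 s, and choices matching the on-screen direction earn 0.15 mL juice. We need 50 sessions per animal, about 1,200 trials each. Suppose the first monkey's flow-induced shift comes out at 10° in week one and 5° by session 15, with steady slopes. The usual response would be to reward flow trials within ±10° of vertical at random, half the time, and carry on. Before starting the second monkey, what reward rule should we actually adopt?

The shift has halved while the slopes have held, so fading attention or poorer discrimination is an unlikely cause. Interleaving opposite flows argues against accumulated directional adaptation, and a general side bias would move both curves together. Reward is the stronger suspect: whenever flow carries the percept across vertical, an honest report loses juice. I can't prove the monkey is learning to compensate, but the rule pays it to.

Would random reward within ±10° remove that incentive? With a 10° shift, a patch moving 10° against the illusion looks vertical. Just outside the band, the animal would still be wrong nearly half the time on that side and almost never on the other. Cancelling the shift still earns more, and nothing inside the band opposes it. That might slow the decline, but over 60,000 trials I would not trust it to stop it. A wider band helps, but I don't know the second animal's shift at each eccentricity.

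I can measure those shifts as it works, though, which suggests letting the measurement set the reward. My worry is circularity. If I fixed the boundary at 10° and the true shift were 7°, I would be paying the monkey to add 3°. If I keep refitting, its choices pull my estimate toward 7°, and the payment for changing disappears as the two meet. It becomes a race between my fit and its learning. With equal shares, 1,200 trials give over a hundred per background and eccentricity each day, whereas the first animal's decline took about fifteen sessions. The fit should win.

I also need to avoid rewarding a simple liking for one target. That should appear on stationary trials too, so I can fit it as a shared term and exclude it.

After unbiased stationary training, I would put the second monkey's reward boundary at its estimated perceptual shift for each flow and eccentricity, with directions centered there. I would update every trial, starting from broad priors based on the first monkey's opening week and later on its own sessions. I would first confirm that the code recovers known shifts from simulated learners given wrong starting values. I expect this to remove the incentive, though a stable shift alone would not prove it accurate.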